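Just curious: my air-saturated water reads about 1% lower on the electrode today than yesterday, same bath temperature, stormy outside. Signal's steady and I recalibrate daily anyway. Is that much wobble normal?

Yes, that's normal, and the storm may explain all of it. Oxygen in air-saturated water follows atmospheric pressure, so a fall of about 10 hPa lowers the reading by 1%. Electrodes can also drift that much overnight.

Your daily calibration takes care of drift. If the software asks for pressure, enter the actual local value rather than the forecast's sea-level figure, and carry on.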